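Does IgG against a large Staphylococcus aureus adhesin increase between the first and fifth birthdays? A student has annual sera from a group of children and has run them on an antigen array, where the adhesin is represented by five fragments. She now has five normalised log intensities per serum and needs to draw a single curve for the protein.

Begin with what a spot records. Model fragment i's log signal as xᵢ(t) = min(Cᵢ, bᵢ + gᵢ(t)), where bᵢ is its starting level, gᵢ its growth and Cᵢ a biological or instrumental limit.

Suppose fragment 1 starts at C₁ and the others remain below it. The maximum then equals C₁ at every birthday. Its source never changes, so checking for a new top fragment reveals nothing.

Now take M = (x₁ + … + x₅)/5. Subtracting two ages cancels C₁. If the other four each gain d, M gains 4d/5. Fragment 1, possibly the strongest real response, can therefore stay in. However, a lone responder gaining d would yield only d/5, which favours the maximum.

The student must establish which case applies, since the first has been little documented. She should average within-child Pearson correlations over fragment pairs and children, suspecting trouble if they are no better than for unreactive proteins. Fragment plots and raw intensities then separate the cases. If a flat leader overlies rising fragments, she should use M throughout, also showing the regions separately if M barely moves.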